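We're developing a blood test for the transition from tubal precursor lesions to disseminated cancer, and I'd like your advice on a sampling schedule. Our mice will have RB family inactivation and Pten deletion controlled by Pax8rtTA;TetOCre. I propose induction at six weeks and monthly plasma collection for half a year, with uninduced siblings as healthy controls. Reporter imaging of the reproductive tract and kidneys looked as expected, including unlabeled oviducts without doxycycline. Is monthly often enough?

Your schedule depends on an organ you haven't imaged. These mice can undergo recombination in thymic epithelium without ever receiving doxycycline, however clean the oviduct looks. The change is permanent, and RB family inactivation makes the affected cells expand. The thymus can fatally compromise breathing in about two months. You could lose your late samples, and your healthy controls could be ill too.

Work through the following before fixing any dates.

1. Build a tissue panel from three questions: where is the driver expressed, where is it known to leak, and where could these mutations cause disease? Put thymus, oviduct, and ovary first, followed by uterus and kidney.
2. Assign roughly six reporter females to two weeks of doxycycline at 2 mg/mL in their water, and six of the same age to no exposure.
3. Harvest the full panel from everyone. The unexposed thymus is the one sample you cannot skip, as it distinguishes spontaneous activity from off-target induction.
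4. Label thymic sections for keratin or EpCAM. Use reporter-positive epithelial cells as the numerator and all epithelial cells as the denominator. Including thymocytes would bury the signal.
5. Give each tissue its own verdict. The likely pattern is a drug-dependent oviduct, a negative ovarian surface, and a thymus that is positive either way. Documentation is scant, so your colony may differ in degree.
6. If thymic cells are marked, pilot your complete genotype with and without induction, even if the reporter thymi are of normal size. Follow the mice toward the six-month endpoint, euthanizing any with labored breathing, and compare thymus weight and histology with Cre-negative littermates.
7. If the thymus overgrows, restrict this line to early lesions. For dissemination, validate a different driver, such as one based on Ovgp1, or recombine oviduct organoids in vitro and implant them in the ovarian fat pad. Cutting the dose won't help.

Once you have a model that survives long enough, space the bleeds according to how quickly its lesions progress.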